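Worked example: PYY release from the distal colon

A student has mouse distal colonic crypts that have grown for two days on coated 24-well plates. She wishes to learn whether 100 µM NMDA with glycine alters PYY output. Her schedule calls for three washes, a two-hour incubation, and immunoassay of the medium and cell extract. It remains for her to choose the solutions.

She should wash and stimulate in saline containing 1.2 mM Mg²⁺. Omitting the ion would relieve channel block, but established crypts may quickly float away, shrinking the extract and overstating percentage release. Neither calcium in the buffer nor success with GLUTag cells ensures against this. Because the evidence is limited and no safe minimum is known, she should first take spare wells through her complete schedule, counting the same fields at the start and finish. A lower stimulation concentration is acceptable only if those crypts stay put and function as they do at 1.2 mM.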